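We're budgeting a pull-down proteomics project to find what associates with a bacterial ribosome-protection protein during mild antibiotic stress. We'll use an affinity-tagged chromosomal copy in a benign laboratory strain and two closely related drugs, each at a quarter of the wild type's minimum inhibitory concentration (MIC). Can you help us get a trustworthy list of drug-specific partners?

First measure parent, tagged and knockout MICs for both drugs. Tagging can spare resistance to one analogue yet cut another's about eightfold, as with Bacillus subtilis VmlR-His6. If yours behaves likewise, you would be comparing growing cells with arrested ones.

Where resistance is intermediate, check transcript induction against the parent's, since partial protection doesn't guarantee normal responses. If they agree, try the strain for expression pilots, with doses titrated in it. Your partner list needs native activity, however, so if either MIC drops, try another tag and retest before buying instrument time.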